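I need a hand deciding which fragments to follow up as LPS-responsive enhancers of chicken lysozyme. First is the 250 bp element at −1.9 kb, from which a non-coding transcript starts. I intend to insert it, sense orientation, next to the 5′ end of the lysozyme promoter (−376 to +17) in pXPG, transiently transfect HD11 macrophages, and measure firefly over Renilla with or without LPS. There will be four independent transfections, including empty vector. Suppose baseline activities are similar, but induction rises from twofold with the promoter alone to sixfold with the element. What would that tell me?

The main thing to weigh is that your fragment starts a transcript of its own and will sit directly against the lysozyme promoter. It could therefore act as a second promoter or an extension of the first. For its own transcripts to explain the result, they would have to supply about two thirds of the luciferase after LPS while adding little at baseline. They would also need to run towards luciferase and be translated despite carrying roughly 400 extra bases of leader, where any upstream start codons would reduce output. That is possible, but stimulation of the lysozyme promoter is the more economical explanation, and enhancers commonly produce non-coding transcripts themselves.

The close spacing does leave open whether the element can work from 1.9 kb away. However, simply adding DNA would not be expected to triple induction while leaving the baseline unchanged. Even an extended promoter would need the fragment to contribute something responsive to LPS, which is what you are screening for.

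LPS can also alter Renilla expression, particularly from a viral promoter. That would shift both induction ratios by about the same factor, so it should not create the threefold difference between constructs. The raw Renilla counts will show whether they behave alike.

Your result would tell you that the −1.9 kb element increases LPS inducibility of the lysozyme promoter construct about threefold in HD11 cells, with little effect on basal activity. I would follow it up as a good candidate LPS-responsive enhancer. Next, test it reversed and at a distance, such as downstream of luciferase, and put it in the promoterless vector in both orientations to measure its own promoter activity. Showing that it regulates the endogenous gene would then require deleting or silencing it at the locus.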